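How could a drug that blocks DNA uptake leave more DNA inside cells? When only a few cells normally admit it, those are all that the drug can inhibit. It probably also damages membranes among the rest, and their leakage outweighs the decrease you wanted to see.

Consider, too, a catalogue of short-lived yeast transcripts. Its average profile shows slightly sparse DNA packaging at transcript ends, yet confirmed members show no clear dip. A possibly misclassified minority supplies it. In both examples, the combined number misrepresents the groups within it.

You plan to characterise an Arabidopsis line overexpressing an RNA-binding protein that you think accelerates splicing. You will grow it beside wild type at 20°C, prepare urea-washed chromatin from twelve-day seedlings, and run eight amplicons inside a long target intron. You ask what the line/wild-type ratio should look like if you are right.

Your number may contain two groups as well. Nascent transcripts correspond to the cells you meant to study, and alone they would give a ratio falling toward the 3' end. Excised lariats are the uninvited members. They may stay through the wash and, if slowly eaten from the 5' end, contribute a contrary gradient. You could see a flat reduction, credit initiation, and abandon a correct hypothesis. The evidence is indirect and comes from one plant gene, and typical long mammalian introns are unlikely to behave so.

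You can't separate these groups with internal amplicons, so please tile total RNA from the same harvest. Look first at the wild-type profile, calibrated across amplicons. If it ascends, your hypothesis predicts a total RNA ratio rising toward the 3' end. If it descends, lariats are degraded faster than polymerase advances, and that same rise would argue for slower splicing. Then fit the two ratio profiles jointly, with a lariat term and a retained fraction shared between genotypes.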